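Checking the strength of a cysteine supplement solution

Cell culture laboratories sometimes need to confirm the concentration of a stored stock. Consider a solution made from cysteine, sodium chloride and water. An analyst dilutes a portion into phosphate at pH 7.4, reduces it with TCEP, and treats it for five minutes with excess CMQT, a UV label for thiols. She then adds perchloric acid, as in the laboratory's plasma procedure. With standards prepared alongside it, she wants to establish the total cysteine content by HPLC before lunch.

Most analysts would inject at once and read the answer from the standards, and here that is correct.

The same preparation does require a delay when the target is HPPTCA, the thiazolidine that cysteine forms with pyridoxal phosphate. Its sulfur is enclosed in a ring, and the CMQT remaining after acidification labels it so slowly that the peak needs about five hours at room temperature to reach a steady height. A stock made from cysteine, salt and water, however, contains no pyridoxal phosphate from which that adduct could form. Any cystine produced during storage has been reduced back to the free thiol, which is labelled within minutes at pH 7.4.

The analyst therefore runs the standards and sample straight away, detecting at 355 nm. She fits a line to peak height against standard concentration and confirms that the sample lies within its range. Total cysteine in the stock equals (sample height − intercept) / slope, multiplied by any dilution that the standards did not share. The result can be reported that morning.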